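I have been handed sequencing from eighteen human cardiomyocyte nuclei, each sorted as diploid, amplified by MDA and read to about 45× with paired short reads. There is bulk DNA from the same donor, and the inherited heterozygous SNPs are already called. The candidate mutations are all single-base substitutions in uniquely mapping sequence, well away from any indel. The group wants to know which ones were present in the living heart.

My default is to require perfect agreement with a nearby SNP, since a real mutation should appear on every read from its chromosome copy. Is there any reason to soften that here?

There would be if these were deletions. Reads crossing a deletion junction are sometimes misplaced or wrongly clipped and end up looking like reference, so perfection costs nearly a third of real events. I would then forgive one such read on the deleted copy and rely on a fitted support cutoff in each cell to contain the extra artifacts.

But my list contains only substitutions in unique sequence. There is no junction, and a read with one changed base aligns normally and shows that base. A good reference read on the mutant haplotype is therefore real evidence of an amplification error or single-strand damage.

I will go ahead as usual. I will collect high-quality pairs covering both candidate and SNP, require the mutant base on all pairs from one haplotype and none from the other, remove anything seen in bulk, and apply our normal per-cell support cutoff.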